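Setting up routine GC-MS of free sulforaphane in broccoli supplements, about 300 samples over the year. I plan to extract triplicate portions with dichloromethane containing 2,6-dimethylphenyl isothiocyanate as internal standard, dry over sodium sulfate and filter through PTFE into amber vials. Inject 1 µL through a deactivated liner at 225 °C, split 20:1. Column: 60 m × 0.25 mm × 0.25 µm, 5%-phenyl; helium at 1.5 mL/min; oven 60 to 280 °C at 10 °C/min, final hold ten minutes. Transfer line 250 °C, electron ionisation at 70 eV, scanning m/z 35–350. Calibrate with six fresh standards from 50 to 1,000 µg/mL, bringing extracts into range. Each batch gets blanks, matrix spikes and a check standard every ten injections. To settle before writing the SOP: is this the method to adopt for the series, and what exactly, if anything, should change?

Much depends on whether sulforaphane reaches the detector equally well from standards and supplement extracts. The preparation looks reasonable: dichloromethane extracts it well, sodium sulfate removes water, and PTFE is compatible. Leaving glucoraphanin unconverted is appropriate because you want free sulforaphane, and your concentration range should give adequate signal despite the split.

Heat is the more serious concern. Sulforaphane is an alkyl sulfoxide that can eliminate methanesulfenic acid to give 3-butenyl isothiocyanate, and a 225 °C inlet is hot enough to drive this. Split injection shortens the exposure and a deactivated liner reduces surface activity, but neither prevents a thermal reaction. The 60 m column adds further time at high temperature, so cooling the inlet alone might leave some loss.

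Calibration would absorb that loss if the same fraction always decomposed. However, your standards are clean, whereas extracts carry oils, pigments and excipients that alter vaporisation and accumulate in the liner. Survival could therefore vary with product, concentration and liner age. Your aromatic internal standard has no sulfoxide, so it corrects for volume without tracking this breakdown. Check standards could pass while samples behave differently. Matrix spikes would expose some discrepancies, but only for the products spiked, and could leave you repeatedly rejecting batches. Adding the breakdown peak back is also unreliable, because 3-butenyl isothiocyanate can arise naturally from gluconapin in brassica material.

I would make one change before writing the SOP: move the measurement to reversed-phase LC-MS, exchanging the extracts gently into a compatible solvent and using an internal standard suited to that method, ideally deuterated sulforaphane. Your scheme of blanks, spikes and check standards can carry over, with concentrations diluted to suit the detector. I am confident that thermal breakdown is a real risk under the proposed conditions, although I cannot predict its size on your instrument. Across 300 varied samples and a year of use, I would not rely on it staying constant.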